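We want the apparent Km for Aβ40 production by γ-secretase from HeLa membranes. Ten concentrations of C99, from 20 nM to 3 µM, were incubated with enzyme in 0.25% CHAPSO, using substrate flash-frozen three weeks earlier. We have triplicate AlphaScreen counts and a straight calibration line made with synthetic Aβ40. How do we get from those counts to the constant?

Begin with what generates a count: a donor bead lying near an acceptor. Calibration assumes that individual Aβ molecules link the pair. An aggregate can also link them through different molecules, adding a false concentration B to the true product P. For steady production over time t,

measured rate = (P + B)/t = Vmax[S]/(Km + [S]) + B/t.

The relative error, B/P, matters most where product is scarce. Thus the plateau can look sound while the rising limb scatters or steps. Synthetic standards do not reproduce B and cannot correct it.

Since B is unknown, it must be minimized experimentally. The distortion grows with frozen storage of C99, especially past a week, so repeat this titration with C99 used immediately after purification. Aggregation is an inference from one laboratory's experience, and the direction and size of the Km error are unknown.

A check follows too. An honest reading at dilution factor D is P/D, so reading × D must be constant. Serially dilute the low-substrate reactions, calibrate at matching C99 concentrations, and require constancy within replicate error before fitting.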